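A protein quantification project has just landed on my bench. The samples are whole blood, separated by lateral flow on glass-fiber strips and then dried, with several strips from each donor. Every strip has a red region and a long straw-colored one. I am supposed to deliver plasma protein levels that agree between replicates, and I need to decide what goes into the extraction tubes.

Where I cut matters most. Protein yield per area can be almost doubled beside the red cells, and then it slopes gently downward, so equal areas are not interchangeable. Measuring from the red edge, I'll leave out the first 5 mm and use the whole stretch from 5 to 20 mm. That window has had little testing, so I'll verify it with serial 5 mm slices. For shifts shared by all proteins on a replicate, I'll scale responses by average total protein divided by that strip's total, and save the unscaled numbers.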